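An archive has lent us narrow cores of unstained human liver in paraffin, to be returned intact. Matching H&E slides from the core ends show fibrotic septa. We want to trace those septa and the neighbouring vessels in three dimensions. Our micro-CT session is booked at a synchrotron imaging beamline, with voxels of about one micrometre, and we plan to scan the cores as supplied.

The signal originates where protein meets wax, a density change of roughly 0.45 g/cm³. Such a boundary alters absorption only slightly, but it also shifts the X-ray phase. With a coherent beam, that shift develops into measurable fringes downstream, while relative photon noise falls as 1/√N for N detected photons.

Visibility thus depends on coherence and flux. Laboratory scanners have less of both, so liver there calls for a long paraffin pilot. If contrast stays poor, freeze-drying fixed tissue reveals the microanatomy and permits later histology, although only about 30% of the volume may remain.

Your session is at a synchrotron, which supplies both in abundance. Scan the cores in paraffin as planned, which also honours the loan.

Mount each core firmly, choose the propagation distance with the beamline staff, and collect projections with flat and dark fields. Correct any drift, retrieve the phase and reconstruct. Image quality varies among facilities, so compare the first volume's end with its H&E slide, then scan the rest and trace the septa.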